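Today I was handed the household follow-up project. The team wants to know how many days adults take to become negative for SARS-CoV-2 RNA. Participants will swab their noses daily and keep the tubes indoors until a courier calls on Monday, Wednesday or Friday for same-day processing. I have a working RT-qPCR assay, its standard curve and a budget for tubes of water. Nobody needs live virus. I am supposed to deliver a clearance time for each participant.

Clearance time depends on the last weak positives, and some of those will sit in a house all weekend. If nasal RNases push them below detection, I will record an early recovery that really reflects the courier schedule. Adding proteinase K here cannot bring that RNA back. It has to be waiting in the tube.

My instinct is that dilute, unbuffered enzyme will die in a cupboard, but it keeps for a couple of weeks in water alone. Prefilling also spares us from opening tubes before heating.

I will make each tube with 20 µL of 20 mg/mL stock, brought to 1 mL with nuclease-free water, for 0.4 mg/mL. The courier will replace unused tubes before they are two weeks old. Participants will put swabs straight in and note the time, so that I can enforce a three-day limit.

On arrival, the sealed tubes get half an hour at 37°C, then half an hour at 75°C. They count as infectious until we validate inactivation on our equipment. I will purify the RNA, because direct testing costs roughly two or three cycles, which would also shorten apparent shedding.

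I cannot lean hard on the stability evidence. It is slight, says nothing about hot cars, and puts no number on the advantage over adding enzyme here. I will therefore give dilutions of old and new enzyme an hour with BSA and compare disappearance of the 66 kDa gel band. Then I will spike old and new tubes with intact virus at a moderate level and near the detection limit, with and without pooled nasal fluid, since clean virus could conceal degradation. After zero, one and three days at our worst expected temperature, I will extract them alongside a commercial stabilizer reference and estimate fold loss as 2^ΔCq, assuming ideal efficiency.

Once paired patient swabs agree with an established method, I can place each clearance time between the last positive and the first sustained negative.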